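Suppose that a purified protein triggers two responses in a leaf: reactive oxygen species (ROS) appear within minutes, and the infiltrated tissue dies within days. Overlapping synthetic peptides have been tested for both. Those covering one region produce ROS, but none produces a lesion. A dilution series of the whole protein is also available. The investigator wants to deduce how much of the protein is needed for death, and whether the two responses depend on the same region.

Each observation depends on sequence, format, dose and readout. Replacing a protein with a peptide removes residues, but also leaves the remaining segment unattached. A missing lesion could reflect either change. Indeed, a segment that only triggers ROS when free can kill when fused to a carrier.

It follows that peptides can locate the ROS epitope, but mapping death requires varying length on a constant carrier. Express the core, a version with four native residues on each side, and stepwise truncations behind His-tagged maltose-binding protein (MBP). Purify them on nickel resin without cleavage.

Dose must also be constant and well above the whole protein's half-maximal concentration, for example 1 µM. Put identically purified MBP and the full-length fusion on every leaf. A segment is then inactive at that dose only if its mass-verified fusion repeatedly resembles MBP while a longer fusion kills. Alanine substitutions that abolish both fusion-triggered death and peptide-triggered ROS support one shared epitope.

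The format effect is known from one family and remains unexplained, so test your core both ways and report each minimum with its readout, format and dose.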